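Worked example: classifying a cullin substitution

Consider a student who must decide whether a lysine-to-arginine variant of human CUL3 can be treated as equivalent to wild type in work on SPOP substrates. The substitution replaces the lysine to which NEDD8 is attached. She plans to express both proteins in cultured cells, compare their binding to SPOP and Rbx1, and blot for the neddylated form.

Substrate measurements become necessary when a variant passes the assembly and neddylation checks and is about to be declared neutral. CUL3 E358Q, for instance, passes them in cultured cells without lowering EWS–FLI1. The student's variant, however chemically conservative, lacks the NEDD8 attachment site. Its defect lies in something her blots measure directly, so there is no falsely reassuring result to guard against. She should run the three checks as planned, document the loss of neddylation beside wild type, and classify the variant as defective on that basis.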